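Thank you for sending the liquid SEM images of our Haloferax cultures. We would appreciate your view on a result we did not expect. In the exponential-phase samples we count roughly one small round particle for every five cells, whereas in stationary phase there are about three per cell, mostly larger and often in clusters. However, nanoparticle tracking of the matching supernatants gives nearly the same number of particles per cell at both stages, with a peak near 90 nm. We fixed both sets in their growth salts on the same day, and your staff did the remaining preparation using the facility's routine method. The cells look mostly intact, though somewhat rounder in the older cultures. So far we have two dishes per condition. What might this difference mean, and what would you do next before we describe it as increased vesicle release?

My best bet is that the extra particles are blebs formed during preparation. Haloferax has only an S-layer over its membrane and can remain osmotically sensitive after aldehyde fixation, so routine low-salt washes or imaging solution could damage it, perhaps more in older cells. Rounding fits this, although it also occurs naturally in stationary phase.

Alternatively, these could be real vesicles that stay attached or cluster and pellet with the cells, escaping tracking. Debris or precipitate is a third possibility.

I would proceed in this order:

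1. Check with us which solutions were used after fixation.
2. Split a fixed sample from each phase between the routine method and one keeping growth-strength salts wherever staining allows. Include a medium-only dish to reveal precipitate. If the excess disappears in salts, preparation is responsible.
3. Image live, membrane-stained cells in their medium, then follow fixed cells through the washes. Clusters already present on live cells favor retained vesicles. If they are too small to see, try thin-section TEM after high-pressure freezing.
4. Check whether spinning or filtering before tracking removed larger particles, and dilute in particle-free growth salts.
5. Repeat with three independent cultures, counting and sizing blind.

For now, I would report "more cell-associated particles in stationary-phase preparations," since your tracking data do not support increased release.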